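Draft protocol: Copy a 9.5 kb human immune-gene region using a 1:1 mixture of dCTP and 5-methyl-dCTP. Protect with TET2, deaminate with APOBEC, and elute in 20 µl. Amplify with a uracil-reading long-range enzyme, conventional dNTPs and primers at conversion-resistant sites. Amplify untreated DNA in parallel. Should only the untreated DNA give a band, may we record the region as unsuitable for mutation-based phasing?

Comments: The control and the sample share a length but no longer share a base composition. A control of that sort shows only that the reagents can copy normal DNA. After widespread base conversion, long templates can have different amplification requirements, although the explanation has not been found.

The untreated band would thus make a failure of your recipe look like a failure of the region, and you might abandon a locus that can be phased. At around this length, supplying 5-methyl-dCTP again during PCR can restore efficient amplification while keeping the pattern. Support for this is narrow, so test it directly.

1. Confirm that the enzyme incorporates 5-methyl-dCTP, and divide the converted DNA between two 50 µl reactions.
2. Keep conventional dNTPs in one. In the other, use 100 µM dCTP, 100 µM 5-methyl-dCTP and 200 µM each of the remaining three.
3. Extend at 65–68 °C for 10–15 minutes, and sample between cycles 15 and 30.
4. If both yields are poor, adjust the methylated fraction, then the extension temperature, before judging the region.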